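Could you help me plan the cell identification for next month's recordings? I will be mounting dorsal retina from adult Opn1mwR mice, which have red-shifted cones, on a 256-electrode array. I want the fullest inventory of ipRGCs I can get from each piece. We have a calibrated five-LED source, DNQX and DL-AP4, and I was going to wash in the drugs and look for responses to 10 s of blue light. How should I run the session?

Blocking synapses and giving 10 s steps is the usual approach, but it can miss about two thirds of putative ipRGCs. It may favour M1 cells, though the explanation is unsettled. In your mice, a drug-free spectral test can find the overlooked units while missing most blockade-positive ones, so spend an extra 30 minutes and run both.

1. Mix two spectra that excite cones equally, one high and one low in melanopsin excitation. Make both bright enough that you expect transient rod saturation.
2. Before any drug reaches the bath, interleave ten 10 s steps of each from darkness, 80 s apart. Pass units with greater sustained or prolonged firing to the high spectrum (t-test, p < 0.0025) and no equivalent increase at onset.
3. Wash in 80 µM DNQX and 130 µM DL-AP4. Deliver ten 10 s steps of 460 nm light, 90 s apart, at 15.7 log melanopsin-effective photons/cm²/s.
4. Slide a 10 s window from onset to 15 s after offset. Pass units whose peak firing exceeds the 10 s pre-step baseline (t-test, p < 0.0025).
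5. List every unit passing either test as a putative ipRGC, and report the groups separately. Demanding both passes would throw away nearly all of them.
6. Repeat the procedure in melanopsin knockouts with the same cones, to estimate false positives and expose rod and cone artefacts. The evidence is thin, but roughly a third of each test's positives could be false.

Some extra units might receive their melanopsin signal indirectly. Equally, a unit failing both tests could have a melanopsin current too weak to alter its spiking.

Labs get differing results with this, so treat your first few retinas as a pilot. Add 60 s steps under blockade, and shuffle the high and low trial labels to estimate chance passes. If spectral-only units are no more common than chance, abandon that test. If the long steps recover most of them, use longer blockade steps. Otherwise, build your inventory from both tests.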